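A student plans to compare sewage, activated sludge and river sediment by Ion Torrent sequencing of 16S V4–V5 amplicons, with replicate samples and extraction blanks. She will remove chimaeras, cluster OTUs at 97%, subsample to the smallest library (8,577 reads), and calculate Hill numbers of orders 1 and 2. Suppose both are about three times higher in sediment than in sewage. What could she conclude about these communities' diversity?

A sewage bacterium stays active in the bottle, so during a long, warm wait it could multiply and make the community look less even. A sediment cell meanwhile meets oxygen and disturbance, but its DNA remains countable even if it dies. Creating a threefold gap this way would take a substantial bloom, which is unlikely with ordinary chilling and prompt freezing.

Once extracted and amplified, each 16S molecule faces a lottery for one of 8,577 places. A taxon at 1% expects about 86 reads, one at 0.1% about nine, and one at 0.001% will usually be missed. That would matter greatly for total richness, but order 2 is governed by abundant taxa, which are well sampled at this depth. Order 1 is more sensitive to the missing tail and may be noticeably underestimated in sediment. However, the more diverse community generally loses more, so subsampling would tend to narrow the gap she sees. Recalculating at half the depth would show how stable the ratio is.

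She could conclude that the sampled sediment communities are more diverse than the sewage, with about three times the effective number of both common and dominant 97% OTUs, as measured with these primers at this depth. Agreement between the two orders shows that the difference extends to the abundant members and does not rest on rare reads or stray sequencing errors. It does not mean three times as many species in total, or that all the detected organisms are active, and activated sludge must be placed by its own values.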